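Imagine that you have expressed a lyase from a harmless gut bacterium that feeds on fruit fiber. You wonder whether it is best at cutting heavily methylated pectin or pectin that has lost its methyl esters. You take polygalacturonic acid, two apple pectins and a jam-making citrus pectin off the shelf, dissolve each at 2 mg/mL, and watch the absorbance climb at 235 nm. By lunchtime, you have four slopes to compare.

What else changed when you changed jars? Extraction and processing break pectin chains, so you probably changed their length. For some lyases, length tells you more about the rate than methylation does. For others it tells you nothing, and you have to find out which kind you have.

So put every pectin through a size-exclusion column calibrated with pullulan, and watch for broad or low-mass peaks. Measure methylation yourself, as the molar ratio of saponified methanol to galacturonic acid. Then either collect about fifteen products and model size alongside methylation, or find three with similarly long chains at about 0, 55 and 80% methylation.

Now remember that v = Vmax·S/(Km + S). When substrate is scarce, rate follows Vmax/Km, and when it is plentiful, rate approaches Vmax. Methylation can move Km tenfold while moving Vmax much less. Your concentrated assay could therefore hide a preference, or even turn it around. Run three length-matched pectins from 0.01 to 2 mg/mL and fit that equation. Believe a preference when it persists with size controlled and those curves back it up.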